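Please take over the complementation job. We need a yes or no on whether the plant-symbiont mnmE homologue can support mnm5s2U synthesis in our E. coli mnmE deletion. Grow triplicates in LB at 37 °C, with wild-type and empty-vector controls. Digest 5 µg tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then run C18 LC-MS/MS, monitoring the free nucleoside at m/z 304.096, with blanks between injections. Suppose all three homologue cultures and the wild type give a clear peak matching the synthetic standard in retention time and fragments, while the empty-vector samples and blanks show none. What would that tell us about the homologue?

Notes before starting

I need to work out how directly this peak reports on the homologue. MnmE works with MnmG to install the side chain at position 5 of the wobble uridine, MnmC finishes it, and MnmA supplies the sulfur independently. The host provides everything except MnmE. Could it bypass that step? I know of no alternative route in E. coli, and the empty vector tests this under the same conditions. The deletion should retain s2U, which has a different mass and cannot produce my signal.

Could the peak be something else? Protonated mnm5s2U, C11H18N3O5S, comes to 304.096, so the target is right. Mass alone would leave room for an isomer, but retention time and fragments both match the standard. An overnight digest might lose some thiolated nucleoside, although that would reduce the signal, and the wild type shows that it survives. Neither enzyme contamination nor LB is a plausible source, because the empty-vector samples share both.

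Carryover from the standard or wild type would be a more ordinary false positive. Clean intervening blanks argue against it, and three positive cultures alongside uniformly negative deletion controls make a sporadic contamination accident a poor explanation.

What I cannot infer is how good the enzyme is. A plasmid may overexpress it, tRNA is stable, and modification stops rising once the available sites are filled, so a sluggish protein could give a healthy peak. Sensitive detection could also reveal quite partial modification. That would matter if I had been asked about full restoration or activity in the symbiont itself. I have only been asked whether it can support synthesis in this strain, and even partial activity meets that definition.

I'll run the job as specified, and if that pattern appears I'll report yes: the homologue substitutes for E. coli MnmE well enough to support mnm5s2U synthesis in LB at 37 °C. I would be very sure of that answer and would need no further experiment to give it.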